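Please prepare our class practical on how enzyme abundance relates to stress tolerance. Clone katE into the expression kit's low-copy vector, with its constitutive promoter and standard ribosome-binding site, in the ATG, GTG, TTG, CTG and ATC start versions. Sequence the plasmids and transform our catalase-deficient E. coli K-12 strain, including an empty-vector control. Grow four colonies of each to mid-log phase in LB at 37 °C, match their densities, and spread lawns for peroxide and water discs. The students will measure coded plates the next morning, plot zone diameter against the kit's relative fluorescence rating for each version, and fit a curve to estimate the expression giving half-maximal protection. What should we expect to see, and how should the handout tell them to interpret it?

I expect the largest peroxide zones with empty vector, the smallest with ATG, and GTG and TTG probably in between. CTG and ATC usually initiate so weakly that they may resemble the control, and water should give no zone. The constitutive promoter removes katE's usual dependence on stationary phase, so mid-log cultures are fine. Sequencing, matched densities and coded plates deal with wrong constructs, unequal inocula and hopeful measuring, and a low-copy vector makes serious burden unlikely.

What bothers me is how the students would read a plateau. If ATG, GTG and TTG give similar zones, they will conclude that extra catalase stops helping. Yet I would see the same plates if those constructs simply made similar amounts of active enzyme. The kit's ratings come from a fluorescent protein, whereas initiation also depends on how the downstream coding sequence folds with the ribosome-binding site, and KatE must then acquire haem and assemble. I trust the broad ranking much more than the numerical spacing, and that spacing determines the half-maximal estimate. Four colonies would only reproduce any distortion more precisely.

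Zone diameter also reflects diffusion and peroxide removal by the whole lawn. That is acceptable for a practical, although it makes the midpoint specific to these plates.

I'll keep the design and add a catalase measurement on each density-matched culture, mixing a concentrated aliquot with detergent and peroxide and reading foam height against catalase standards. Students will plot the reduction in zone diameter from empty vector against both the kit rating and measured activity. The handout will say: "Smaller zones mean greater protection. Similar zones despite different activities suggest that protection has levelled off, while similar zones with similar activities cannot show this. Estimate the half-maximal point from measured activity, and only if your points cover both the rise and the plateau."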